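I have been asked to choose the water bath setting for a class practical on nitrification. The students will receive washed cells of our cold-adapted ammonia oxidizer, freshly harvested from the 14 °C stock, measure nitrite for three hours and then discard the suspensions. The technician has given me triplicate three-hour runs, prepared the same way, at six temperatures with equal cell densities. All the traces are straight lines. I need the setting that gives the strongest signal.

These cells only have to work for three hours, a small fraction of one doubling. If I were choosing a temperature for growing them, I would want steady rates through at least three passages, since a cold-adapted strain can start fastest in warmth that it cannot tolerate for generations. But nothing is propagated from these tubes, and the technician's runs already cover the whole period of use. I will fit nitrite against time, average the three slopes at each temperature and set the bath to the one with the highest mean.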